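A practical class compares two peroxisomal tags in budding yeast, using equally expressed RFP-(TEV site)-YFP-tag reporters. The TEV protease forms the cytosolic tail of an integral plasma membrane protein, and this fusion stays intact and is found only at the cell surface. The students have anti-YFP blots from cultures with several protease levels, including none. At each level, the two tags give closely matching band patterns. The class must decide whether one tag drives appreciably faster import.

**1. Start by establishing where cleavage can happen. Is imported reporter out of the protease's reach?**

Yes, it is. Trouble arises with free, soluble TEV protease, which can probably bind a folded reporter, enter the peroxisome with it, and cut it there. Very different tags can then yield identical blots, and one must image whether the released RFP lies in the cytosol or in peroxisomes. In this class, however, the protease is held in the plasma membrane and sheds no soluble form. It cannot follow the reporter, so import ends the opportunity for cleavage and ordinary densitometry is appropriate.

**2. How should the students turn their bands into a comparison?**

They should first confirm that the reporter is intact without protease and that the exposures are unsaturated. They should also exclude cutting during extraction, by mixing reporter-only and protease-only cells just before lysis. Next, they choose a protease level shared by both strains at which both bands are easily measured. After subtracting background, they calculate the cleaved fraction, c, as the cut band divided by the sum of the cut and intact bands.

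Because cleavage and import compete for the same cytosolic molecules, c = k_cut/(k_cut + k_import). Rearranging gives k_import/k_cut = (1 − c)/c. The cleavage site and protease level are the same for both tags, so the larger value indicates faster import. They should repeat the calculation for replicate cultures and the other usable protease levels.

**3. What may they conclude from the matching patterns?**

Provided that cleavage is partial and rises with protease level, they may conclude that the tags import this reporter at similar rates, within the precision of the blots. They need no fragment imaging to justify that reading. The conclusion applies to this cargo, since the residues just before a targeting signal can change its performance on another protein.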